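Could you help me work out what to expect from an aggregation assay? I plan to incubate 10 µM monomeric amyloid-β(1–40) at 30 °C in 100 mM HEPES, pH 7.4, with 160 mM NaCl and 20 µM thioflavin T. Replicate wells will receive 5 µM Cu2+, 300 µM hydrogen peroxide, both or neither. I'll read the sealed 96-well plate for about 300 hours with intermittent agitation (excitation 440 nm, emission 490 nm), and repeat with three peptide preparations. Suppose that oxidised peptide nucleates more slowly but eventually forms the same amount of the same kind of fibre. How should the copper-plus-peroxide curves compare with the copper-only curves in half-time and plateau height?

I'm comparing fibre amounts through a dye, so I need the fluorescence per fibre to be similar in both sets of wells. Buffer, total copper and starting dye all match, but only one set has an oxidising system running for 300 hours.

My first thought is that copper and peroxide could destroy thioflavin T, a loss that the copper-only wells wouldn't cancel. There is fifteen times more peroxide than dye, so the capacity exists. But peroxide alone reacts sluggishly with this dye, and the copper is mostly bound to peptide, so highly reactive oxidants arise beside histidines and other residues and tend to react there. Hydroxyl radicals that escape meet 100 mM HEPES, an effective scavenger in 5,000-fold excess over the dye. Even if all the peroxide became free hydroxyl radicals, I'd roughly estimate that well under 1 µM of dye would be hit directly. Secondary radicals could add some loss, but dye exceeds the available fibre binding sites, so a substantial fraction would have to disappear to lower the plateau much. That seems unlikely.

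I also wonder whether copper's quenching of fluorescence really cancels, since oxidising histidines can change how the metal binds. That could shift brightness modestly. However, both sets contain the same substoichiometric copper and, by assumption, the same kind of fibre, so I have little reason to expect a large difference. A constant brightness factor would also leave the half-time unchanged when each curve is measured against its own plateau.

I therefore expect the copper-plus-peroxide curves to have a longer lag and a later half-time, then reach approximately the same plateau as the copper-only curves. The size of the delay depends on how much peptide oxidises before nucleation. If the slower wells are still rising at 300 hours, I'd keep reading, because a lower signal then would reflect unfinished aggregation.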